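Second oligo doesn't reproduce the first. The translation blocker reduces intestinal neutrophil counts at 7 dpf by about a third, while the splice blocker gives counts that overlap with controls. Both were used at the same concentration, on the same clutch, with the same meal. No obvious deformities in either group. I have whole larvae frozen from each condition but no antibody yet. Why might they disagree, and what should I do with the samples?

My best bet is that the splice blocker isn't removing enough normal transcript at 7 dpf, but treat the phenotype as unconfirmed for now. These are the causes I'd consider, likeliest first.

1. The splice blocker is weak or has worn off. Equal concentrations don't give equal knockdown, and morpholinos injected into embryos usually fade after 3 to 5 days. Titrate it or target another junction. If you injected and the gene acts in mid-intestinal enterocytes, try soaking at 20 µM from 6 dpf through the meal, since these cells take up enough by pinocytosis for partial knockdown.
2. The translation blocker has an off-target effect. Morpholinos can alter p53 and innate immune signalling without causing deformities, so test it against a mutant.
3. Splicing changes, but functional protein remains. An in-frame skip can be harmless, and maternal mRNA escapes splice blockers, which matters if the gene acts early in development.
4. The difference is noise or reduced feeding. Repeat blind on three clutches with about 20 larvae per group, counting only those that ate.

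Use the frozen larvae for RT-PCR first, since it best separates these possibilities. Homogenise them straight into TRIzol without thawing, ideally as three pools of 10 to 15 per condition, and treat the RNA with DNase. Keep some larvae at -80°C for a western.

Amplify from the exons flanking the targeted one, include a no-RT control and sequence any shifted bands. Also measure the normal junction by qPCR, because mis-spliced RNA can decay and leave no new band. This won't validate the translation blocker, which usually leaves mRNA intact. On the same cDNA, measure cdkn1a, mdm2 and isg15 for off-target responses, plus mpx or lyz for a hint of whole-body neutrophil loss.

If plenty of normal transcript remains after injection, the splice result is uninformative and you need a better knockdown. After soaking, whole larvae can hide a local knockdown, so repeat with fluorescein-tagged splice and control oligos and test fluorescent cells sorted from 50 to 100 fresh guts. If normal transcript is largely gone and the product is frameshifted, suspect the translation blocker, especially if stress genes rise only in that group.

Either way, I'd next make F0 crispants with three guides, which gives you an independent test that lasts to 7 dpf without needing an antibody.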